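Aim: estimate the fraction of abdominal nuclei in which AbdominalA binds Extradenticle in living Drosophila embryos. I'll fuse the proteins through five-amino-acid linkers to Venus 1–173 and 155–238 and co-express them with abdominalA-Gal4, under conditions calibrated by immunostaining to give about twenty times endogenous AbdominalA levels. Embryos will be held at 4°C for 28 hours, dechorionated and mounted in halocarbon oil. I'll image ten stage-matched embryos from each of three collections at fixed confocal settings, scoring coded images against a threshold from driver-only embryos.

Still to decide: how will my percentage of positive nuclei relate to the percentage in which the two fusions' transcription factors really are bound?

Suppose you get bright, reproducible nuclei and clean driver-only embryos, yet the percentage is wrong. The step your control cannot see is the joining of the Venus halves. Driver-only embryos contain neither fragment, so they measure autofluorescence and say nothing about fluorescence produced without AbdominalA binding Extradenticle.

These fragments have an appreciable tendency to assemble on their own, and you are concentrating them in nuclei at about twenty times the endogenous AbdominalA level. Both fusions also bind DNA, which offers further chance encounters. Background assembly need only lift a nucleus above autofluorescence to score as positive, and at this expression level that is likely. Short linkers will not prevent it.

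Assembly is also effectively irreversible. A brief encounter, specific or otherwise, leaves a lasting fluorescent product, and the 28-hour hold gives it time to accumulate and mature. Even a genuine signal therefore records past association rather than binding at the moment of imaging. Slow maturation or dim, deep nuclei could cause some false negatives, but are unlikely to offset this with so much protein and such a long wait.

I expect your percentage to overestimate the fraction in which the factors really are bound, probably approaching the fraction of nuclei that contain both fusions. The proteins are genuine partners, so many positives may be real, but you cannot identify those or derive a correction from this design. Reduce expression to near endogenous levels, and set your threshold using an interaction-defective pair with matched nuclear abundance and the same cold hold. A homeodomain mutant that disrupts complex formation on DNA is a better prospect than a hexapeptide mutant alone, because AbdominalA has other Extradenticle contacts. Competition with untagged partner would add support. Then report the percentage of co-expressing nuclei showing complementation above that control.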